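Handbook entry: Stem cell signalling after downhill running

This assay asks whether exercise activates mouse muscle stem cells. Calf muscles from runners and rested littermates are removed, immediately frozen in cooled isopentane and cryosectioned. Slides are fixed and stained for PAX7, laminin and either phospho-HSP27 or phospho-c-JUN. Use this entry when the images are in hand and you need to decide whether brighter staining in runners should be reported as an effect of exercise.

A hasty report might dismiss the bright staining as an isolation artefact and discard a real response. That artefact arises when living muscle is digested in warm enzymes, which stimulates p38 and JNK. These muscles were frozen intact and never digested, so score them normally, with no need for kinase inhibitors.

1. Code the images before opening them, so that knowing which mice ran cannot influence borderline calls.
2. Confirm that staining batches and exposures match across groups, because either can change apparent brightness.
3. Find PAX7-positive nuclei beneath the laminin outline of each fibre, since neighbouring cell types can also carry these phosphorylation marks.
4. Set one threshold per stain from the negative controls, so that every sample is judged alike.
5. Score several well-separated sections per muscle, because stem cells are sparse and exercise damage is patchy.
6. Calculate one positive fraction per mouse, as cells from the same animal are not independent.
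7. Report a consistent increase as a response to running, because the rested littermates control for tissue handling.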